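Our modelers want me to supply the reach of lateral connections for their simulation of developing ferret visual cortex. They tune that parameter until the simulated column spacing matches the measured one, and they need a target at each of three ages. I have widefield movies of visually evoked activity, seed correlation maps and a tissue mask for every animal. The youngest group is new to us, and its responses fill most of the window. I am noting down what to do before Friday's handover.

Before sending any target, I must fit a uniform map through each animal's mask and see whether the real estimate differs from it. Wavelets can apparently take the rim of a plateau for part of a cycle. If I simply passed on the fitted values, the modelers could end up tuning connectivity to the shape of our windows.

To prepare, I will keep the filter wide, at 0.05–3.2 mm, so that it does not manufacture periodicity. I will check for recurring patches and for correlation that falls and then recovers with distance. A steady slide would suggest widespread activity.

For the fit, I will use a seed grid and Morlet wavelets with k = 7 and 24 orientations, stepping by 0.005 mm through a range around the expected spacing. Each ferret gets the mean of its best local wavelengths. Its constant-filled mask gets exactly the same treatment. Should our code remove the mean, that map would vanish, and I would use a smooth, nonrepeating falloff with matched noise instead. The effect has been little studied across pipelines, so only our own null will do.

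At each age I will run a paired test across ferrets and record both wavelengths, plus the confidence interval of the difference. I will also lay the youngest masks over plainly modular older maps. If the spacing holds, those windows are adequate.

Only ages with recurring patches and a departure from the null get a target. The rest I will mark as having no established evoked spacing. The modelers must not read that as "no modules," since modules could be hidden, coincide with the null, or appear in spontaneous activity. If they need to know more, I will request two-photon data. Strong correlations both below 100 µm and at 300–400 µm would point to broad coactivation.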